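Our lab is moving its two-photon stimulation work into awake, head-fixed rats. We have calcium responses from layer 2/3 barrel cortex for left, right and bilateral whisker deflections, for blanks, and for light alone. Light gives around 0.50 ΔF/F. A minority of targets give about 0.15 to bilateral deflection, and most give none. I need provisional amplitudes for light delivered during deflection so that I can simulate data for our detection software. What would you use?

Simulate two populations. Give well-driven, contralateral-preferring cells a mean of 0.65 ΔF/F, the whole of light plus touch. Give the silent cells about 0.40, and place any other untuned or ipsilateral-preferring cells about 0.1 beneath their own sums.

The reason is that touch-evoked inhibition produces a net deficit mainly in neurons that touch excites poorly. Shrinking every response would make your driven cells unrealistically hard to detect, whereas adding everywhere would flatter the software on the majority.

Assign the labels using trials set aside from your amplitude estimates. The area under the ROC curve (AUC) for left versus right gives side preference. For deflection versus blank, 2 × AUC − 1 gives responsiveness, and scores around or below zero mark likely suppression.

This expectation comes from limited mouse evidence and needs recalibrating in rats, so simulate smaller and larger deficits too. Then record intermixed light, touch, joint and blank trials, and compute light plus touch minus joint for each population. If the pattern carries over, that difference will fade towards zero in your most responsive cells.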